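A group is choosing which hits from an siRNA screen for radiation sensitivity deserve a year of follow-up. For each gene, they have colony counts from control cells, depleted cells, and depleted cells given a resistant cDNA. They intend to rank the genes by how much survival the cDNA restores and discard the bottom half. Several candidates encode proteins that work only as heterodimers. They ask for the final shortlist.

Consider what produces each count. Survival depends on assembled dimer, AB, which cannot exceed its scarcer component:

AB ≤ min(A, available B).

The siRNA lowers A, and the cDNA replenishes only A. If available B is scarce, added A stays unpaired and may aggregate, although B was never silenced. Poor recovery can thus reflect either an off-target effect or failed assembly.

Supplying B helps separate these explanations. Before ranking, retest each heterodimer hit with empty vector, resistant A, B, and both. Retain hits where the pair brings survival near control. Whether a particular dimer needs this must be tested.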